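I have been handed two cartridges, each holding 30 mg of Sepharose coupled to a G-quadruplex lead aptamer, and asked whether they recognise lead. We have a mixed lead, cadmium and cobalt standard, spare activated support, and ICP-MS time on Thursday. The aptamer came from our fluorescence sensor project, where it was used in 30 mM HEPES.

The medium is my biggest decision. In dilute HEPES, the backbone and support tend to hold divalent metals whatever the sequence, so high lead recovery would prove little. I need to suppress that background. I will use 5 mM MgCl₂ alone at pH 6.0. Magnesium probably occupies the nonspecific sites, though that is unproven.

I also need a poly-T cartridge alongside, since scrambling this aptamer would leave adjacent guanines.

With solutions at 4 °C, I will condition with 5 mL of medium, load 30 ng of each metal in 1 mL of it after rechecking the pH, and wash with a full 5 mL. Elution will be at room temperature, using three 250 µL portions of 1 mM EDTA, pH 6.0, each held for seven minutes.

I will measure all three metals in every fraction and calculate recovery as 100 × concentration × fraction volume / mass loaded. Recognition should put roughly 80% of the lead in the aptamer eluate, with little cadmium or cobalt, against about 10% for poly-T. If poly-T holds much more, I will lengthen the wash or revisit the medium.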